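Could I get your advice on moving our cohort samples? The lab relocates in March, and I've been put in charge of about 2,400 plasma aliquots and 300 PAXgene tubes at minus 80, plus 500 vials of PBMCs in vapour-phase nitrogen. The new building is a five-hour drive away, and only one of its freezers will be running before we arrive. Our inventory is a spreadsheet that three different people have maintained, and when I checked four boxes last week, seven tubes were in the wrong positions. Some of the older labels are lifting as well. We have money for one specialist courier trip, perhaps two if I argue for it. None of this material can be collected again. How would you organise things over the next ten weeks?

I would argue for two trips and divide each participant's material between them, so that no single failure loses anyone entirely. Settle freezer space first: you have roughly 30 plasma boxes plus the PAXgene racks, which should fit one large upright, but that leaves no backup and nowhere for the PBMCs.

1. In week 1, book the courier, specifying temperature loggers and a breakdown plan. Arrange nitrogen storage, deliveries and oxygen monitoring at the destination, plus emergency freezer space nearby. Check ethics approvals, insurance and transport classification, usually UN3373 if potentially infectious.
2. In weeks 2 to 5, audit every box, since seven errors in four suggests dozens overall. Lock the spreadsheet to one editor and work in pairs, one box at a time, on dry ice for plasma and PAXgene and in nitrogen vapour for PBMCs. Photograph each box and quarantine uncertain tubes.
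3. During that audit, secure lifting labels with wraparound cryolabels made for frozen surfaces, tested on dummy tubes first. Divide the shipments at the same time to avoid handling everything twice.
4. In weeks 6 and 7, log destination temperatures for at least a week, test that alarms reach someone overnight and rehearse packing.
5. In week 8, send the first half early in the week. Use enough dry ice for 72 hours, and charged dry shippers below minus 150 for PBMCs. Cushion the PAXgene tubes, which are brittle when frozen, and band every box shut.
6. In week 9, send the rest once the first shipment's logs and contents have passed inspection. Keep the old storage running until then.
7. Leave week 10 for delays and final reconciliation.

If you only get one trip, divide the material between independent containers and ask about a second vehicle. If the destination lacks nitrogen storage or backup by week 7, use a commercial biorepository or leave the samples with a neighbouring lab until it is ready.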